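An inhibitor can reduce a protein's activity enough for one purpose while leaving plenty for another. Mouse cells made to divide indefinitely by a protein called large T are a good example. Their growth brake, p53, is commonly written off. Under severe, lasting DNA damage, however, its target genes come on and division stops, probably because enough p53 breaks free. Knowing that an inhibitor is present says little about how much activity survives.

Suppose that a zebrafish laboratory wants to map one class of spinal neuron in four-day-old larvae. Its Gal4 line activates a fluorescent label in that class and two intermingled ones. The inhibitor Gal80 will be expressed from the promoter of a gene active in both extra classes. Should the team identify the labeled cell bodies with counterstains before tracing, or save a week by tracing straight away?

Here too, a protein is being restrained while remaining in the cell, and whatever escapes restraint can go on working. Gal80 stands where large T did, with Gal4 as its p53. Any escape would decorate the target neuron with other cells' branches.

For these fish, that is only a suspicion. In fruit flies, though, GAL80 can miss entire groups that express its namesake gene. Pairing Clk206-GAL4 with cry-GAL80 should isolate clock neurons called DN2s, yet two other groups, s-LNvs and DN1as, stay lit.

The week is worth spending. The team should keep all three classes as candidates until counterstained larvae show which lack the label. If extra classes persist, it should exclude their known branches, leave tangles unassigned, and verify the remainder with an independent, more selective line.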